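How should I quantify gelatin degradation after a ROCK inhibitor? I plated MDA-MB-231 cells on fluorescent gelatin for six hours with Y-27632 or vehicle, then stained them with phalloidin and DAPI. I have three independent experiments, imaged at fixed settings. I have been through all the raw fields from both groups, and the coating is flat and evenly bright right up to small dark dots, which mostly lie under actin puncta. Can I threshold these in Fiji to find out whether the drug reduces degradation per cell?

A dark pixel tells you only that labeled gelatin is missing, and cells can remove it either by digesting it or by pulling it off the glass. Pulling becomes a concern when a treatment changes adhesion or contractility, as ROCK inhibitors do. If one group rips the coating, a threshold credits that group with extra digestion. The sign is a sharp-edged gap beside bright, bunched or wrinkled material, and such gaps have to be outlined and scored separately.

You have already looked at the raw fields in both groups and found a flat coat with no bright borders. Small dots under actin puncta are what digestion looks like, so yes, use ordinary thresholding.

1. Split the channels and check that the pixel size is calibrated.
2. Correct any uneven illumination in the gelatin channel, treating every image alike.
3. With the group labels hidden, pick one threshold that separates intact coating from clear dots. Apply it to both groups and look over a few overlays to confirm that the mask follows the dots.
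4. Measure the dark area and count the DAPI nuclei in the same fields.
5. For each coverslip, calculate degradation per cell as total dark area divided by total nuclei.
6. Count the cells that have actin puncta over dark dots, divide by all cells scored, and multiply by 100. This is the percentage forming invadopodia.
7. Average the coverslips for each group within each experiment, and compare drug with vehicle across your three experiments.

Report both the area per cell and the percentage, because the drug could change how much each active cell digests without changing how many cells are active. Your images give you no reason to exclude regions or alter the coating.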